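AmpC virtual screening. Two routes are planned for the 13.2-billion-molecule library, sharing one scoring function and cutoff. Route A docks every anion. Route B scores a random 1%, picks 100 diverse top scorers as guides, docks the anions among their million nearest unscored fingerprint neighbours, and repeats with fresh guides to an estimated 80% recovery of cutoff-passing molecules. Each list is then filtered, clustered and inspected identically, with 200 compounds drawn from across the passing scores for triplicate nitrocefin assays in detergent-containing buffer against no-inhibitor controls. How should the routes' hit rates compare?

Let's follow a real inhibitor through both routes. If it isn't an anion or misses the cutoff, both lose it. If it passes, A always finds it, while B finds it about four times in five, preferentially leaving behind molecules with few fingerprint neighbours.

Could those leftovers be richer in inhibitors? They pass the same cutoff, and being isolated in a library is no clear reason to bind better. Even if they were twice as often active, a 10% rate in B would correspond to only 12% in A.

Next we cluster, which could magnify the loss because a missed singleton now counts as much as a large family. B may therefore recover less than 80% of the clusters, but that changes its hit rate only if the missing clusters differ substantially in activity. After that, both lists face the same inspection, selection across scores and assay, with detergent suppressing aggregators in each.

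We should expect similar hit rates, probably indistinguishable here. With 200 compounds per route and illustrative rates of 10% to 20%, chance alone allows differences of roughly six to eight percentage points. B's likely cost is some missed chemotypes, in exchange for much less docking.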